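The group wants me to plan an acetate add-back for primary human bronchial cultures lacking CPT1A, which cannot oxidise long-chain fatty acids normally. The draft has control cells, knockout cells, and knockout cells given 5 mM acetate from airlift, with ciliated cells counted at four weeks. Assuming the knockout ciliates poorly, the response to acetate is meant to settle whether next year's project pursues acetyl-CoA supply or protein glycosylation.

A year's work should not hang on those three arms. Acetate at 5 mM depresses differentiation transcripts in otherwise untreated mouse airway cultures, pH adjustment notwithstanding. Perhaps it feeds back on fatty acid oxidation, or perhaps it simply stresses the cells. In our knockouts, it could repair one problem while creating another that looks identical.

Reports from different labs conflict, so I need our own control cells on acetate. I will give both genotypes acetate or pH- and sodium-matched vehicle, using three donors and keeping day 0 samples. If acetate costs the controls cilia, I will titrate down and repeat, accepting that any benefit might vanish along with the harm. Only then will I check that acetyl-CoA recovers in the knockouts.

I also want to restrict cytosolic acetyl-CoA with CPT1A intact. Knocking down SLC25A1 or ATP citrate lyase, or giving BMS-303141, reduces ciliation in human airway cultures, though results on this pathway are not uniform. I will try both approaches and trust normal ciliation only if histone acetylation falls. A defect would still leave room for glycosylation.

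I am adding these arms and deferring the choice of project until they are scored.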